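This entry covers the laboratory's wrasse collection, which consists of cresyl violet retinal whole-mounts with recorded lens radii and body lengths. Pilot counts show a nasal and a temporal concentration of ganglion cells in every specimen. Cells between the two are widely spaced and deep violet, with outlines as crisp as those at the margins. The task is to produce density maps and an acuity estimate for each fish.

Separate peaks are suspect when leftover vitreous has weakened staining along the meridian and hidden part of a streak. Here the intervening cells are fully stained, so their wide spacing is real. Use the existing slides and follow the standard procedure.

1. Trace each retina and mark its orientation and optic nerve head. These landmarks allow maps to be aligned between fish.
2. Lay a grid of about 200 sites over the outline from a random start. Regular spacing prevents the counter from favouring crowded fields.
3. Count cells in a frame of known area at each site and convert to cells/mm². Aim for a coefficient of error below 0.1, adding sites if necessary, so that sampling noise stays small.
4. Include displaced amacrine cells if they cannot be distinguished, and state this. In reef fish they lie mainly outside specialised regions, so a uniform deduction tends to understate the peaks.
5. Resample both concentrations at half the grid size, because a coarse grid can step over a narrow maximum.
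6. Draw the density contours with the two areas separate. Their recurrence in evenly stained tissue supports that reading.
7. Multiply the lens radius in millimetres by 2.55 to obtain focal length f, then calculate a = arctan(1/f) in degrees. This converts one millimetre of retina into visual angle.
8. Calculate acuity as √D/(2a) cycles/degree, using the highest density D. The factor of two reflects the two cells needed to sample one cycle.
9. Compare the results with any cone maps and with related species, allowing for body size. Shallow reef fish typically fall between 4 and 27 cycles/degree, which helps reveal arithmetic slips.
10. Label the figure as an anatomical estimate, because animals usually resolve less in behavioural tests.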